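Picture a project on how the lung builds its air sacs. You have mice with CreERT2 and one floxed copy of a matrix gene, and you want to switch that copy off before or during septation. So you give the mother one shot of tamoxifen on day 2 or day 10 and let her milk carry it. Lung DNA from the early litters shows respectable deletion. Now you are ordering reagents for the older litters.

Measure that same gene again for day 10, with an assay built to see one percent. You may want to take the early figure and adjust for bigger pups, but measured deletion can land tenfold or more below that estimate. Nobody knows why. The evidence is slim and comes from kidney, and organs can differ, so pilot it in lung. A glowing reporter cannot answer for your gene.

How do you measure it? By digital PCR, divide copies inside the floxed segment by copies outside. Normalize to wild type, subtract from one, and multiply by 200 for these heterozygotes. Notice that one percent deletion moves your ratio just 0.005, while ordinary scatter is several times larger. Notice too that the excised piece may linger as a circle and be counted as intact.

So, at both ages, also count the new junction that recombination creates, calibrating against known mixtures. A hundred nanograms holds about 170 such junctions at one percent. Pool wells until you have a hundred positives, and your counting error is about ten percent.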